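Colony picking is meant to retrieve individual designs from a pool of synthetic DNA. Cloning can deplete many of them, for reasons still unresolved, so forecasts based on the starting pool promise too much. Further picking barely closes the gap.

A PCR ratio test is meant to report how many copies of a gene someone carries. If a variant prevents a primer from binding one copy, the answer is consistently one short. In each case, the loss precedes the counting, and careful counting cannot undo it.

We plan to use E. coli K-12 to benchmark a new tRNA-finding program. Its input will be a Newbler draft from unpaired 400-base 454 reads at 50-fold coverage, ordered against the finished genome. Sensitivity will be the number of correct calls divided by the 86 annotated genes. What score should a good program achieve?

The denominator here comes from before a selective step, and the numerator from after it. Assembly stands where cloning or priming stood, though it selects differently, breaking at repeats longer than a read. The program is merely the colony picker, and would be blamed for genes it never received.

Even a flawless program should score only a little over 50%, since such drafts contain about 46 of the 86 genes. Tandem arrays that break contigs usually leave nothing behind, and most rRNA-operon tRNAs are missing too. A deeper run will not raise this ceiling.

1. Measure sensitivity on the finished genome.
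2. Align the draft to it and list the tRNA genes actually present.
3. Score draft performance against that list alone.
4. Report genes absent at repeat breaks separately, as assembly losses.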